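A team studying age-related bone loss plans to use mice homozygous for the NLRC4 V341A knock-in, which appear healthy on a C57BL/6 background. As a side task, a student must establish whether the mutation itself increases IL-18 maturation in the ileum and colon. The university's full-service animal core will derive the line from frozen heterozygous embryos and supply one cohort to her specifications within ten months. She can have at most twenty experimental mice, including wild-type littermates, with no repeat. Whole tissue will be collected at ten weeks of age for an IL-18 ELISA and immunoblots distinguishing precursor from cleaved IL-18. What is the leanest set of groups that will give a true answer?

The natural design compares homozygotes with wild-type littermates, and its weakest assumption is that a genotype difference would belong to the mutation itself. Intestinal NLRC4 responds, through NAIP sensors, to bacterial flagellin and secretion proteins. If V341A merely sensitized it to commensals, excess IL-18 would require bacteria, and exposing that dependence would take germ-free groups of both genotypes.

And what would it mean if ordinarily housed mice showed no difference? Commensals stimulate intestinal IL-18 in wild types too. These mutants look healthy, so their extra cleavage may be slight, and a slight addition to a large, variable background is easily missed on a blot. Co-housing equalizes that background but leaves it in place. With no repeat, the student could be left with a negative she cannot interpret.

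Removing microbes should lower the background, although it might also remove a trigger the mutant needs. Principle cannot decide between these. It is an empirical point that germ-free wild types tend to have very little intestinal IL-18 while mutation-driven cleavage can persist, and the evidence for it is limited. Comparing both housing conditions would reveal it. Since the core must transfer embryos anyway, it can use germ-free recipients, and ten months should cover an intercross and ageing.

Order four sex-matched groups of five: homozygotes and wild-type littermates, each germ-free and specific-pathogen-free. Verify sterility up to harvest. Judge maturation chiefly by cleaved IL-18 in the germ-free pair, as normal flora risks hiding the difference.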